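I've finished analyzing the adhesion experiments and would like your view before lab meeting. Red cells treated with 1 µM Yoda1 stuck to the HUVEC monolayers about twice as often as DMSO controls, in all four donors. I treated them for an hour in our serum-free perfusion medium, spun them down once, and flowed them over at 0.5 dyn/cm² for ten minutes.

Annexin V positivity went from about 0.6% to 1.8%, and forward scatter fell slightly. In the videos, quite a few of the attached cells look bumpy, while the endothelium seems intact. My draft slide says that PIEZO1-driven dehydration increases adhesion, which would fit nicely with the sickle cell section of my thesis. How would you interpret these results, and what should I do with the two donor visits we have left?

The adhesion increase looks real, but your cells may not be dehydrated after one hour. In RPMI with Albumax, 1 µM Yoda1 can take about 6 hours to dehydrate them detectably, probably because calcium is low (about 0.4 mM). Your medium may differ, so check its calcium. I'd title the slide "Yoda1 treatment increases red cell adhesion to HUVECs" and raise three explanations:

1. Calcium entry may have changed the red cell surface. The bumpy cells are probably echinocytes, which can form before measurable water loss, and 1.8% annexin positivity could be plenty, because so few perfused cells stick.
2. Yoda1 carried over after one spin may have activated endothelial PIEZO1, even in a monolayer that looks intact.
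3. Dehydration may contribute, but forward scatter also changes with shape, so check MCHC using a spun hematocrit after one hour in your medium. As a positive control, treat for 30 minutes in HEPES saline with 2 mM calcium.

At both visits, I'd run DMSO and Yoda1, each with and without 1 µM senicapoc, washing three times before perfusion. Senicapoc blocks Gardos-mediated water loss while leaving calcium entry intact. If MCHC rises and senicapoc normalizes both it and adhesion, your dehydration claim has real support.

Add one channel of Yoda1 cells masked with unlabeled annexin V, about 10 µg/mL with calcium throughout, to test phosphatidylserine. Add another of control cells in supernatant from a Yoda1 suspension prepared the original way, to test carryover. If channels are limited, prioritize senicapoc and carryover.

Before the visits, check whether dilute Yoda1 alone makes HUVECs stickier for any spare red cells. Count blind and show each donor separately, since two will give you a direction only.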